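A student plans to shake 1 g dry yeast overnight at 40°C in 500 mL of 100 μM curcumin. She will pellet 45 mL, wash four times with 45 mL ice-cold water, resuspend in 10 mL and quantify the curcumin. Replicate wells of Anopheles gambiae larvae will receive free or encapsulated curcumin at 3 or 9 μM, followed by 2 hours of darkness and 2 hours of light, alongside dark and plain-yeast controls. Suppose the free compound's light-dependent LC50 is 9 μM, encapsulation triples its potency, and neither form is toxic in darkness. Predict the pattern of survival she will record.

Larval death here responds to photochemistry from curcumin in or on the animal, whichever form delivered it. The question is whether anything besides encapsulation could make the yeast preparation look stronger at the same measured dose.

Dissolved curcumin carried through the washes is one candidate. Even if a generous 1 mL of liquid remained at each spin, four 45 mL washes would dilute it roughly four millionfold. The original 100 μM would fall far below a nanomolar, whereas micromolar carryover would be needed to matter.

Undissolved curcumin deserves more thought, because 100 μM exceeds its water solubility and particles could pellet with the cells. However, the flask holds only about 18 mg per gram of yeast, and warm overnight contact gives the cells ample opportunity to absorb it. Any remaining solid would also be counted in the assay, so it would form part of the stated dose. If the yeast added nothing and the leftover dye behaved like free compound, the two dose responses would overlap. Faking a threefold gain through dose would require missing about two thirds of the curcumin. That is unlikely with thorough solvent extraction, which also avoids reading yeast turbidity as dye. The plain-yeast wells cover toxicity from the carrier itself.

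The expected pattern therefore follows from LC50 values of 9 μM for free and 3 μM for encapsulated curcumin. After illumination, most larvae will survive 3 μM free curcumin, about half will survive either 9 μM free or 3 μM encapsulated curcumin, and few will survive 9 μM encapsulated curcumin. The outer values depend on the slope, but a Hill coefficient of two would give roughly 90% and 10% survival. All dark groups and the plain-yeast controls should remain near full survival.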